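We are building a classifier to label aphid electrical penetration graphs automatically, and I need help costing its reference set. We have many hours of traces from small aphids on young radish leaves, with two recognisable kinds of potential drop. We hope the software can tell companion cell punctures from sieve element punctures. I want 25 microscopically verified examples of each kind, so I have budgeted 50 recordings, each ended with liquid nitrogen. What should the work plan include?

Raise the budget to at least 100 to 150 freezes, with a reserve for dissection losses and unreadable cells. Every label depends on stylets remaining in the punctured cell, and good technique achieves that in only a third to a half of attempts.

Those figures assume that you protect the insect. Nitrogen poured onto it tends to dislodge it and extract the stylets, giving you a trace without a label. Mount the leaf and wire contact so that they rotate together, bring the settled aphid to hang underneath, and pour on the leaf's top during the chosen drop while recording.

Add powdered dry ice straight away. Allow each batch at least two days in 95% ethanol at −78.5 °C, another at −20 °C, and time for slow warming, dissection and confocal imaging. Examine leaves without bodies as well.

Admit an example only if the waveform lasted until freezing and the tips are visible in an identifiable cell. Keep uncertain cases out of training, because the software would learn your guesses. The pouring advice reflects practical work on melon without a measured comparison, so check your radish yield before fixing the cost.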